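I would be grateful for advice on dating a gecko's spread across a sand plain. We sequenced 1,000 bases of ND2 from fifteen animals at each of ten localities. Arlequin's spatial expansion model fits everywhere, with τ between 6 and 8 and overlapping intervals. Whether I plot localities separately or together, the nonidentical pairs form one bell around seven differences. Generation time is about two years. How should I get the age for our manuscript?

You can convert the τ values you already have. The time to hesitate is when a second nonzero peak recurs or the estimates fall into two camps. An acceptable fit may then conceal that τ describes only the stronger peak, and simulations of repeated expansion are needed. Your separate and combined plots show the same single bell, with τ sitting on it, so that extra work is unnecessary.

Use years = τ × g/(2μL). With two years per generation and 1,000 bases, this reduces to τ/(1,000μ), where μ is the mutation rate per site per generation. If your source gives a per-lineage rate per year, double it to get μ.

Apply this to each locality's estimate and both bootstrap limits, then repeat with the lowest and highest defensible ND2 rates. Uncertainty in the rate may well outweigh the small differences among localities. Present the observed and fitted curves, give the resulting age range, and describe the mitochondrial data as consistent with one expansion.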